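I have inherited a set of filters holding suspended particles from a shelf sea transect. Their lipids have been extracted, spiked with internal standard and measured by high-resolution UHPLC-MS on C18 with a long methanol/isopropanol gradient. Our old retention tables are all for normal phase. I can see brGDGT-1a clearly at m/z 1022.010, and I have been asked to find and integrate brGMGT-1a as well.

The natural first move is to search several minutes before brGDGT-1a. The bridged compound comes late in normal phase, and isoprenoid GMGTs come early in reversed phase. But that reasoning would send me to the wrong place, because brGMGT-1a elutes slightly later, with twin maxima at roughly +0.4 and +0.7 minutes. The reason is not established.

I will therefore pull out m/z 1019.994 at about 3 ppm, beginning with the minute following the brGDGT-1a apex and then covering the full run. Since brGDGT-1b appears on that same trace, I want MS/MS for each possible peak. I will accept those in which whole-chain loss is suppressed, as expected with a bridge.

I have only one method's timing to go on. Injecting a known brGMGT-bearing extract in both phases will let me compare distributions and establish our own spacing.

If both maxima pass, I will include both, combine their H⁺, NH₄⁺ and Na⁺ signals, and scale to the internal standard. That lets me compare stations, though true compound ratios would need response factors.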